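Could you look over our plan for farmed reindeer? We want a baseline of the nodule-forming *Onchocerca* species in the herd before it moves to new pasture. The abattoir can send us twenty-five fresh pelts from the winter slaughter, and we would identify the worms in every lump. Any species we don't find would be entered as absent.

Pelts alone can't support those entries. In wild Swiss red deer, *O. jakutensis* nodules lift off with the skin while *O. flexuosa* nodules remain on the body, a division witnessed directly but not tallied. Reindeer are untested, so assume their carcasses matter too. Go to the abattoir on slaughter day. For all twenty-five animals, search the pelt's inner side over the lower back and thighs, then the carcass fascia from shoulder blades to sacrum and over the thighs. Build your baseline from both collections, listing other species as "not detected".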